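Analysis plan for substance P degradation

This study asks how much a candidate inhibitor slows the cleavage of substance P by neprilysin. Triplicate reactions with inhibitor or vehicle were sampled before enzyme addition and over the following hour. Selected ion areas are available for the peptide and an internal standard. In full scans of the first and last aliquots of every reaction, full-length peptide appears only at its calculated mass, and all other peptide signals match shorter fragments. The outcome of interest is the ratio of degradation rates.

Uncleaved substance P will be quantified from its unmodified ions alone. Methionine-containing peptides such as this one can oxidize during incubation, and when they do, the forms 16 or 32 Da heavier must be counted with the parent to avoid overstating cleavage. Here, the scans of the enzyme-containing reactions show no such forms at either end of the time course, so no adjustment is needed.

For each aliquot, the peptide area will be taken over the same charge states and divided by the internal standard area. Each ratio will be expressed as a percentage of that reaction's starting ratio.

Each declining series will be fitted to P(t) = 100 × exp(−kt), and residuals will be inspected for departures from first-order decay. The fragments in the final scans will serve as evidence that the loss is proteolytic. A series without measurable decline will be reported as showing no detectable cleavage, with an upper bound on k.

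The primary result will be mean k with inhibitor divided by mean k with vehicle, with a confidence interval based on the independent reactions.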